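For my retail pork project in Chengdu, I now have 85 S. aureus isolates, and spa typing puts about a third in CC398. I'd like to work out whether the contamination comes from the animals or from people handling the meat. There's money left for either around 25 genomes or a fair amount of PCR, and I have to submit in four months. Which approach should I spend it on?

Spend it on genomes, mainly of CC398, and keep a little back for scn PCR on all 85. Your spa types already suggest a source for many of the other isolates, but they cannot reliably separate pig from human CC398. The usual tet(M)/scn and canonical SNP assays target the classic livestock clade of Europe and North America. China also has a separate animal-adapted clade that types as human by those SNPs, so you could wrongly blame handlers for pig strains.

1. Run the scn PCR first, with nuc as an amplification control. Presence favours a human source and absence an animal one. Read it alongside lineage, with scn-negative CC9 suggesting pigs, and scn-positive CC59, CC7 or CC188 suggesting people.
2. Choose about 23 to 25 of your roughly 28 CC398 isolates, covering the markets, dates, spa types and scn results. Drop duplicates from the same sample first.
3. Send them within two weeks for Illumina 150 bp paired reads at 50 to 100-fold coverage. Allow about a month, and get the turnaround confirmed before paying.
4. While you wait, download Chinese pig, pork and human CC398 genomes with known hosts, plus the Price 2012 reference collection. Include MSSA, which make up most of the regional animal clade. Practise on these with Snippy, Gubbins and IQ-TREE, which you can run through Galaxy.
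5. Assign a likely source from each isolate's neighbours in the tree, supported by its immune evasion and resistance genes. Allow for classic livestock, regional livestock and human clades, leaving other placements unresolved. Regional isolates lack a complete immune evasion cluster and often carry tet(L) rather than tet(M). Aim to finish by the end of month three.

PCR becomes the better choice if you cannot get reads within about two months or have no way to analyse them. In that case, test scn, chp, sak, tet(M), tet(L) and tet(K). Treat tet(L) without immune evasion genes as provisionally pig associated even if tet(M) is absent, and call conflicting profiles unresolved.

Either way, word your conclusion as pig-associated or human-associated lineages, because a handler or chopping board can also transfer a pig strain. Keep your stall and supplier records beside the tree, since near-identical isolates from different stalls sharing a slaughterhouse would point to contamination before retail.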